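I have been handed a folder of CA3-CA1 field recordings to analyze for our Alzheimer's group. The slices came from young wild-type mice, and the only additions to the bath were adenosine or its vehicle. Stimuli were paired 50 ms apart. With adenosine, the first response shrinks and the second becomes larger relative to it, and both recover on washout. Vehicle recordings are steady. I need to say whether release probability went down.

Is there any reason to distrust the paired-pulse ratio here? I would hesitate if the tissue had received amyloid β oligomers or came from mice that overproduce amyloid. Release can then rise at low doses or fall at higher ones, and a flat ratio would not exclude a change. One unreplicated idea is that oligomers desensitize resting AMPA receptors and so hide an increase, though labs disagree about whether desensitization normally lowers the ratio. In that case I would check our preparation with FM1-43 or pHluorin imaging, backed by cyclothiazide in both groups and time-matched controls.

These are wild-type slices that saw only adenosine or vehicle. There is no amyloid exposure to introduce that bias, so the ordinary analysis applies, and I need no extra experiments.

For each slice, I will divide the mean second slope by the mean first slope during baseline, treatment and washout. Then I will compare the change from baseline between adenosine and vehicle. If the numbers confirm a higher ratio alongside a smaller first response, I will report that the recordings support reduced release probability.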